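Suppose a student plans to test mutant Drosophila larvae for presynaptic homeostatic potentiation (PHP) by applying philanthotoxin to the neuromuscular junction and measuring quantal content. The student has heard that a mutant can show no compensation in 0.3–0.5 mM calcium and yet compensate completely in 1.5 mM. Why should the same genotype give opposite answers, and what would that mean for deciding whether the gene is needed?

PHP must first be induced and then be expressed as extra transmitter release. A recording reports only the outcome, so failure at either stage looks the same. In third-instar larvae lacking Pi3K68D, induction is intact, but expression depends on the calcium present during recording. Why the mutation makes expression sensitive to calcium is unknown.

The two stages can be separated at the bench. Incubate with 15 μM philanthotoxin for 10 minutes in 0.3 mM calcium, change to 1.5 mM, and record immediately. Full compensation points to a defect in expression.

Such recovery is unusual. Other PHP mutants fail at both concentrations, but nothing in their low-calcium recordings distinguishes them from those that recover. Every block therefore needs a retest at 1.5 mM, with the same magnesium and recording method. Divide mean evoked amplitude by mean miniature amplitude, and compare treated with untreated muscles for each genotype at each concentration. When miniatures halve, complete compensation doubles this ratio.

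Describe recovery as a calcium-sensitive defect, and call a gene required only when its loss blocks PHP at both concentrations while controls compensate.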